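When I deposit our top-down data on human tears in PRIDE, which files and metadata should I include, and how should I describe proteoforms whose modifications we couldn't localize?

Deposit all raw files, mzML conversions, deconvoluted spectra, native search output, the exact FASTA or XML database, and parameter files. Add tables of spectrum matches, proteoforms and quantities, plus a README linking them to your figures. Upload with the PRIDE Submission Tool. A complete submission needs valid mzIdentML or mzTab with the matching spectra. If your software cannot export these, a partial submission is normal for top-down work and still gets a PXD accession.

Include an SDRF file mapping each run to its coded donor, group, replicate, fraction and any label. Describe collection (Schirmer strip or capillary, basal or reflex tears), pooling, storage, cleanup and any reduction or alkylation. Give the instrument, separation and fragmentation settings, software versions, database release, mass tolerances, and FDR at each reported level. Confirm that consent and ethics approval cover open release before uploading, since spectra can reveal sequence variants. If they don't, ask your institution about controlled access.

Write proteoforms in ProForma 2.0, which can express a modification at an unknown position, at one of several candidate sites, or within a residue range. Report the narrowest region the fragments support. Use Unimod or PSI-MOD names when the identity is supported, and otherwise give only the mass shift, which may represent several modifications. Don't assign a site just because UniProt lists it.

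For each entry, include the accession, start and end residues, observed and theoretical monoisotopic masses, supporting file and scan, any localization score, and its level in the five-level proteoform classification. An identified but unlocalized modification is level 2A if the gene and sequence are certain, while a shift that is neither identified nor localized is generally level 3. State whether numbering includes the signal peptide, and flag shifts near 1 Da as possible deconvolution errors.

Submit a couple of weeks before the manuscript, keep the dataset private during review, and give the journal the reviewer access details.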